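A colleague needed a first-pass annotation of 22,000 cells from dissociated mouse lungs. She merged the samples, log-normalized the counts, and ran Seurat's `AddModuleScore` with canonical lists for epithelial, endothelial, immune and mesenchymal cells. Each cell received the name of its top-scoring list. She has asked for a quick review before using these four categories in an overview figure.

Her approach is suitable for this figure. Choosing the top module score becomes unreliable when the candidates are neighboring states of a single cell type. Highly expressed markers are imperfectly matched by binned controls, which nudges each list up or down by a different amount. Where the true differences are slight, those nudges can decide the winner, and expression-matched controls, as in Adjusted Neighborhood Scoring, are called for.

Her four categories, however, are separate lineages. An endothelial cell expresses its own markers strongly and the epithelial, immune and mesenchymal markers hardly at all. The correct score should therefore lead by much more than any shift that the controls introduce. There is no close contest for such a shift to tip, and rescoring would be unlikely to alter the overview.

She should keep the `AddModuleScore` results and the highest-score rule. After the customary look at a marker dot plot and at possible doublets expressing two lineage programs, she can go ahead and draw the figure.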